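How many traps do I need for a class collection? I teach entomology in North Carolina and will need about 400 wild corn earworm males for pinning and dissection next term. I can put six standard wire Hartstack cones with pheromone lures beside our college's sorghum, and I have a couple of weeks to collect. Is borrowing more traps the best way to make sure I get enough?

Try some cheesecloth first. Males use their eyes as well as the lure, even after dark, and beside North Carolina sorghum a cone dressed in white takes more of them than plain wire does. Borrowing more plain cones would just repeat that handicap.

Dress the whole thing, including the cone and the collector on top, since doing the collector alone brings no clear improvement. Yellow cloth can do as well as white or better. Either should be dyed, fixed and washed without detergent.

You might get roughly 1.4, 1.8 or five times the usual haul. Nobody has pinned down what decides which, so don't let your class depend on the biggest figure.

Your six traps are enough to check while you collect. Make two groups, each with a white, a yellow and a plain cone 20 m apart. Shift positions nightly for six nights, trade the lures around, and work out each style's fraction of every night's moths. Finish the collection with a cloth that reliably beats plain wire, and borrow extra traps if neither does.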